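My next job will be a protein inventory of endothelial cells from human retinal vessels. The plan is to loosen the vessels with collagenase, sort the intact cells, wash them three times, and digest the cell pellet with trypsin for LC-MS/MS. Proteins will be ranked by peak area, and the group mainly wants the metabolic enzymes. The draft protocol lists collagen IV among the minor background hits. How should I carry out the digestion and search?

Most people would pour off the collagenase solution, digest the washed cells and run an ordinary tryptic search, expecting little collagen IV. Before I do that, I should check that the expectation fits my sample.

It fails for detergent-isolated retinal vascular basement membranes when the whole collagenase and trypsin digest is analyzed. There, collagen IV remains a leading component by peak area, and anyone who counts on collagenase to make it a minor hit underpredicts it.

My tube, however, will hold sorted, washed cells. Released collagen IV will leave with the collagenase solution and the washes, and little basement membrane will reach the trypsin. A minor hit is natural in such a sample. Keeping the liquid would only add matrix and collagenase to an inventory of cellular enzymes, so the ordinary steps are right.

1. I will pellet the cells gently after dissociation, discard the supernatant, sort them and wash them three times in cold PBS.
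2. I will lyse them in a buffer compatible with trypsin and measure the protein concentration.
3. I will reduce with 10 mM DTT for 1 hour at 37°C, then alkylate with 50 mM iodoacetamide for 15 minutes at room temperature in the dark.
4. I will add sequencing-grade trypsin at one part to fifty parts protein by mass and incubate overnight at 37°C.
5. I will desalt the peptides and inject equal amounts in triplicate.
6. I will search with trypsin specificity and rank the proteins by peak area.

The cells make some collagen IV themselves, so a few of its peptides would be no surprise. Their signal would say nothing about how much the original vessel wall contained, but nobody is asking that. I will follow the draft protocol and treat a small collagen IV hit as ordinary background.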